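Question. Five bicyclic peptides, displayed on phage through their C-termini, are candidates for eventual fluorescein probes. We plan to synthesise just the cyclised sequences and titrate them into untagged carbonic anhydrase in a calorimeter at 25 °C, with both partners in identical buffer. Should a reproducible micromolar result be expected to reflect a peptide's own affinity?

Model answer. Heat from mismatched buffers is the usual worry, but these solutions match.

A subtler question is whether a derivative is standing in for the molecule of interest, since appendages can disrupt binding. Tagging the bacterial shell proteins CcmK3 and CcmK4 at both their C-termini, for instance, understates their association. Likewise, fluorescein can make a nanomolar bicyclic peptide appear micromolar, even at the end that tolerated phage.

Such interference requires an attachment to be present during measurement. Here the phage is gone, the dye has yet to be added, and the instrument detects heat from the bare partners. A sound micromolar fit therefore indicates a weak binder, which multivalent display can let through selection. Run the titrations as planned and rank by the fitted Kd.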